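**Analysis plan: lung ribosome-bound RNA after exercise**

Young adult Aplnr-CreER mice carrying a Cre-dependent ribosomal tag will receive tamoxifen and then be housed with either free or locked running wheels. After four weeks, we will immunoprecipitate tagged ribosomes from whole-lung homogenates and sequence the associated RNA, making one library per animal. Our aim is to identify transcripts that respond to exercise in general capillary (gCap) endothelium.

We will report these libraries as gCap-enriched Aplnr-lineage endothelium. A few percent of labeled cells lie in arteries and veins, possibly more because imaging can miss small vessels, and shifts in their contribution can mimic regulation. Recovering Gpihbp1 will not establish purity, since labeled venules express it too.

Any hit that arteries or veins could explain will be retested in sorted, lineage-labeled CD31⁺ CD157⁻ Kit-high cells from fluorescent reporter mice. We will first validate those candidate gates by confirming depletion of Slc6a2, Amigo2 and Gja5 relative to all labeled endothelium.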